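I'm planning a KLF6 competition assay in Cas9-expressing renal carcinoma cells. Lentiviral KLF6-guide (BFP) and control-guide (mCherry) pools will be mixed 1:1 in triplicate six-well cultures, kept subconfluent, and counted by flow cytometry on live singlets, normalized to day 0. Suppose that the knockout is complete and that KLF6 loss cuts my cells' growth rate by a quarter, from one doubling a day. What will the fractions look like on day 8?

Each guide is tied to one colour, so any difference between BFP and mCherry will be read as part of the KLF6 effect. That could happen through detection or through growth. If one marker is consistently detected a little less efficiently, it multiplies the ratio by the same factor at every time point, and your day 0 normalization removes it. A growth cost would accumulate, but both pools carry a lentiviral fluorescent protein, and these are usually well tolerated. As a rough illustration, a difference of 2% in growth rate between the markers would move the final fraction by only about two percentage points. To erase the effect you describe, the marker difference would have to approach a quarter of the growth rate, which is implausible at ordinary expression levels.

The result therefore follows from the doubling rates. Over eight days the controls double eight times, a 256-fold increase. The knockout cells manage 0.75 doublings a day, or six in total, a 64-fold increase. The BFP to mCherry ratio halves every four days, going from 1:1 to 1:2 on day 4 and 1:4 on day 8. The splitting needed to keep the wells subconfluent removes both populations in proportion and leaves that ratio alone.

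On day 8, expect about 20% BFP knockout cells and 80% mCherry controls. Normalized to day 0, that is a ratio of 0.25, or a BFP fraction 0.4 times its starting value.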